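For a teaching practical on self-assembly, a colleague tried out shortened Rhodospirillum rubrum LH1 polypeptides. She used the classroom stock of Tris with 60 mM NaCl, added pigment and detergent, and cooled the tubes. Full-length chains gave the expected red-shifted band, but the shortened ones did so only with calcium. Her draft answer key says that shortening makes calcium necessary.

She should rerun the exercise with the NaCl omitted before printing that answer. Weak assemblers can fail without calcium once ionic strength approaches 0.06 M, while full-length chains carry on and conceal the buffer's effect. Ordinary phosphate buffer, around 0.12 M, goes further the wrong way.

Mixing 36 mM Tris base with 14 mM Tris hydrochloride keeps her just under 0.02 M. She can then compare cold tubes with and without 5 mm-independent handling differences by splitting one mixture and adding 5 mM CaCl₂ to half. A calcium-free LH1 band would overturn her answer. Since the effect is sparsely documented, she should also restore salt gradually.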